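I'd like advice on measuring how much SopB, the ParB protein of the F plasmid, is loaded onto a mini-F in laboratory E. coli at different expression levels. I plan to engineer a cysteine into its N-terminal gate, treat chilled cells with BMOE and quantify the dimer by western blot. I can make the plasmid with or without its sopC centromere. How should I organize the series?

Start by cross-linking your allele with and without sopC, its parS equivalent. In chilled Bacillus subtilis, well-localized ParB barely forms gate dimers, while hydrolysis mutants form them even without strong parS sites. Whether plasmid ParBs do likewise isn't established. Include a separate C-terminal cysteine control, and fix the chemistry if it fails. If the signals separate clearly, confirm that they track ChIP across expression levels before calling them loading. If the control works but both are faint or similarly strong, use ChIP-qPCR at sopC, flanking DNA and a distant locus, backed by imaging.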